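How can a spore that lacks a compound appear to be full of it? Dipicolinic acid is often estimated by boiling spores and reading ultraviolet absorbance against buffer. Other substances from the preparation absorb there as well, so a severely deficient mutant can look normal. More generally, a blank that omits the specimen leaves the specimen's own signal uncorrected, and this matters most when the target is scarce.

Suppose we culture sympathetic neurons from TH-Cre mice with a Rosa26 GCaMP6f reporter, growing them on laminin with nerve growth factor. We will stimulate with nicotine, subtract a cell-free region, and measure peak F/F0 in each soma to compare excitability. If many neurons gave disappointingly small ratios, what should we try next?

The cell-free region is another blank without the specimen. It corresponds to the buffer, and neuronal autofluorescence to the spores' extra absorbers. The direction differs because this surplus enters a denominator: if sensor supplies only 7% of resting light, a fifteenfold rise reads as twofold. Healthy neurons might be judged unresponsive, prompting needless changes to the culture or stimulus.

Check expression first. In chromaffin cells, TH-Cre labels unevenly even with Rosa26, and very dim cells give much smaller F/F0 with normal kinetics, probably for this reason. In neurons that remains a suspicion. Plot peak ratio against resting brightness at fixed settings, compare rise times and half-widths, and immunostain for GFP. Weak expression should show as small, normally timed responses in faint, weakly stained cells, which should be reported separately. Sox10-Cre labels chromaffin cells more evenly, but it also targets glia, so verify coverage and cell identity before adopting it for ganglia.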